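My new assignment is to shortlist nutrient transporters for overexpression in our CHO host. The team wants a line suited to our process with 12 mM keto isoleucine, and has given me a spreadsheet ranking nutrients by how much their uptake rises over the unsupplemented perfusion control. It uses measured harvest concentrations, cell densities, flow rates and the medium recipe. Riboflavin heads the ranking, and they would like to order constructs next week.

Before choosing a transporter, I need to know that the riboflavin ever reached the cells. The spreadsheet gives both reactors the recipe concentration, yet keto isoleucine at around this dose can take out much of the vitamin in fresh medium. That alone could put it first, and a transporter cannot recover what vanished in the bag. Support for the size of the loss is slight, so I will not apply a stock correction.

I will request riboflavin assays by standard addition on both complete media, fresh and after our usual hold, plus cell-free incubations under reactor conditions. Then I will recompute each uptake as [perfusion rate × (own inlet − own outlet) − chemical loss rate in the vessel]/viable cell density, and rank again. I expect thiamine's value to stay put, as its adducts do not noticeably drain it.

If riboflavin drops down the ranking, its transporter comes off my shortlist. I would then try feeding the keto acid separately or replenishing the vitamin, checking both delivery and culture performance. The order can wait for those assays.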